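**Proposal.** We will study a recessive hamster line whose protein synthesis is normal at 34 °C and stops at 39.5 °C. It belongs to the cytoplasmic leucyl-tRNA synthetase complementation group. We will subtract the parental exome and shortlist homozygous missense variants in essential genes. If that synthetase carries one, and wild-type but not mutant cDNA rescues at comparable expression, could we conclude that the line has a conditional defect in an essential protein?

**Review.** The shortlist admits only the classic type of allele, which is risky whenever the real cause could take another form. In an uncharacterized temperature-sensitive line, it could discard a null in a gene needed only at high temperature.

For that to happen, cells must be able to live without the causal gene in the cold. Here, the complementation group points to the enzyme that charges leucine tRNAs for cytoplasmic translation, which no cell can do without at any temperature. A line making protein normally at 34 °C must retain its function there. Truncations in dispensable genes are therefore not competing explanations, and the paired cDNAs test the particular substitution. The conclusion would be justified, and I recommend proceeding with the shortlist unchanged.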